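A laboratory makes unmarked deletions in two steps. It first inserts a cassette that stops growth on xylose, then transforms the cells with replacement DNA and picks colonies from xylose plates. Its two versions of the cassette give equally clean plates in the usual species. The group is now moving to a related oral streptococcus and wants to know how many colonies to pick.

Survivors comprise edited cells, at frequency f, and escapers, at roughly 1/R, where R is uninduced divided by induced CFU/mL. The correct fraction is therefore about f/(f + 1/R).

R does not transfer between species. Xylose-inducible fst-sm cassettes carrying repressor XylR(A7T) or XylR(A7S) behave alike in Streptococcus mutans, yet in S. gordonii A7T selects about a thousandfold and A7S essentially fails. That evidence covers one strain, so sequence your cassettes and measure each at your locus in your strain. Require R of at least 1,000 with normal uninduced growth. Near one, switch variants rather than picking more.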